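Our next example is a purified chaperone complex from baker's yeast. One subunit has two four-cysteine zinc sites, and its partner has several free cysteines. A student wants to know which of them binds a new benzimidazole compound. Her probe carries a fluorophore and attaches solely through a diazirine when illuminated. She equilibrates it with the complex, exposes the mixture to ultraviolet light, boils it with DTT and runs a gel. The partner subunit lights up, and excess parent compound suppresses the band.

Should she believe that the compound binds at the partner? Ask whether the label could have moved after it attached.

It can move when a rabeprazole-type probe is activated at a zinc site, because the product is a disulfide. Nearby thiols attack that bond, and an innocent partner may end up glowing. In that setting, we include N-ethylmaleimide from the outset and keep the reaction to a few minutes.

Now look at her chemistry. Light converts a diazirine into short-lived intermediates that bond to nearby residues through carbon. No disulfide joins the dye to the protein, so thiol-disulfide exchange has nothing to act on. Her signal even survived boiling with DTT. Capping the cysteines would only modify a surface that the compound might need.

She can therefore read the gel in the ordinary way. The probe binds on or immediately beside the partner, and competition supports a specific interaction. She should complete the usual control without ultraviolet light, confirm equal loading, and move on to mapping the labelled peptide by mass spectrometry.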